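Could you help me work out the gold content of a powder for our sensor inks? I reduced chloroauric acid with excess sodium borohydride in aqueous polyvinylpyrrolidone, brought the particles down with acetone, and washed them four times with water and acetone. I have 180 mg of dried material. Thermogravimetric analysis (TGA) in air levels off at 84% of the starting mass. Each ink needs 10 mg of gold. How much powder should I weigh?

A TGA residue forms from everything that neither burns nor evaporates, and your synthesis supplies more than gold. Spent borohydride becomes sodium borate, which dissolves poorly in acetone-rich liquid. Every wash can dissolve it and drop it back onto the particles. In the furnace it loses water and stays behind, so 84% is only an upper bound on gold.

Borate can make up something like a fifth of the crystalline material. The evidence for that size is thin and comes from silver, so check your own batch as follows.

1. Collect an X-ray diffraction pattern with copper radiation from about 5 to 90° 2θ. Look for borate reflections below the first gold peak near 38°.

2. Quantify every crystalline phase by Rietveld refinement. This misses polymer and amorphous borate, and gold's strong absorption can make its share read low.

3. If the phases are gold and the hydrated borate tincalconite, estimate the gold fraction as w = 0.84 × G / (G + 0.69T). G and T are their refined weight fractions, and 0.69 is the share of tincalconite's mass left after dehydration.

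4. Digest a weighed portion in aqua regia in a fume hood and measure gold by plasma emission spectroscopy or atomic absorption. This step matters most. Divide 10 mg by the measured gold fraction to get the powder mass for each ink.

5. Compare the assay with 84%. Agreement supports a residue of pure gold, while a shortfall calls for boron and sodium analysis. Mass loss below about 200 °C may be hydrate water, but its absence does not rule out borate.

If salt is present, remove it by dialysis, ultrafiltration or centrifugation in water alone, then repeat the assay. Otherwise, expect an ink that simply dries on the sensor to leave its borate there.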